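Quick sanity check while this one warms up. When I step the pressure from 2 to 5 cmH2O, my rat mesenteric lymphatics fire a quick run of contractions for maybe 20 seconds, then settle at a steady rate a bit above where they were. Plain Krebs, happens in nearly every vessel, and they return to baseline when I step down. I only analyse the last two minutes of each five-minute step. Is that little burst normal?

Yes, that's normal. Lymphatic muscle responds to how fast it is stretched as well as how far, so a quick pressure step gives a burst of contractions that settles to a modestly higher rate. It is well described in rat mesenteric vessels, and the return to baseline is a good sign. You may also see a brief pause when you step down.

Your last two minutes are well clear of the burst, so keep the step speed consistent between vessels and carry on.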